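# Interface energy separates right from wrong AlphaFold2 heterodimer models better than AlphaFold's confidence does

When modelling transient heterodimers with monomer-trained AlphaFold2, unpaired alignments and no templates, it is natural to filter by confidence, especially interface pLDDT. Yet across pooled complexes, interface energy after constrained relaxation better separates incorrect models from those of medium or high CAPRI accuracy. Interface pLDDT and interface PAE do about as well as pTM. Even interface area and hydrogen bond count discriminate well, though less well than Rosetta energy.

Wrong models mostly contain well-folded but misplaced chains. Whole-model pLDDT says little about whether the pose is right. The reason for energy's lead over interface confidence isn't established. It may capture contacts and packing better, or partly reflect differences in interface size between complexes.

Interface pLDDT nearly matches Rosetta energy at separating incorrect from high-accuracy models, with intermediate models left out. When grading all accuracy classes, it ties Rosetta and beats the IRAD and ZRANK2 scores. Within one complex, ranking by pTM remains a good way to pick among five models.

Don't assume that energy's advantage extends to AlphaFold-Multimer, later predictors, paired alignments, obligate complexes or larger assemblies, or that a good score shows two proteins bind.

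1. Relax each model. Rosetta FastRelax works with backbone and side chains constrained to their starting coordinates and constraint ramping off. Include input side chains, extra rotamers (-ex1, -ex2), hydrogen optimisation and His/Asn/Gln flips.

2. Run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Across pooled complexes, expect a wrong model to outrank a near-native one about a third as often as with pTM or interface pLDDT. IRAD and ZRANK2 do about as well as Rosetta energy.

3. Test any cutoff on similar complexes of known structure before relying on it. First try accepting models at or below −16 Rosetta units, or −128 for IRAD. For confidence, first try pTM above 0.8 or interface pLDDT above 84, averaged over residues within 4 Å of the other chain and set to zero without contacts.

4. Results differ between labs, so check energy's advantage on about 20–30 of those known complexes, modelled with your own predictor and graded by CAPRI criteria. Compare ROC AUCs for energy, interface area, interface pLDDT and pTM, bootstrapping by complex. Filter by interface energy unless a simpler score clearly does as well on your models.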